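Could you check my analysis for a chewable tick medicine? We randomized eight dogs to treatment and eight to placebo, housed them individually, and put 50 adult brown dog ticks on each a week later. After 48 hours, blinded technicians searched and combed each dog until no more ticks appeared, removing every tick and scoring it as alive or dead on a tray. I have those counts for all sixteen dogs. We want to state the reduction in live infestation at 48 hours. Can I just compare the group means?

Compare the mean numbers of live ticks removed per dog, as you propose. Those counts directly measure the outcome you want to report.

Counts on the animal become misleading when someone looks at tiny larvae on two days and treats the decline as the number that finished feeding. Hidden feeders are missed, dead larvae stay attached, and late arrivals mask departures, so a systemic drug can look better than it is. That question requires collecting engorged larvae from each host and holding them through the molt. Your technicians physically removed large adult ticks and checked each for life, and you are inferring nothing from their disappearance. The standard analysis applies.

1. List the live count for each dog, including both attached and unattached live ticks. Keep dead ticks in a separate column.

2. Confirm that the placebo dogs retained enough live ticks to meet your protocol's definition of an adequate infestation.

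3. Calculate the arithmetic mean live count for the placebo dogs, C, and for the treated dogs, T. Include dogs with counts of zero.

4. Calculate efficacy as 100 × (C − T) / C.

5. Compare the groups and estimate uncertainty with the dog as the unit of replication. You have eight replicates per group, because ticks on one dog share the same drug exposure.

6. Show the individual counts and state how many treated dogs carried any live ticks. If most survivors came from one dog, check its dosing record for vomiting or an unfinished chew, and report what you find.

7. Describe the result as the reduction in live adult ticks 48 hours after an infestation made one week after dosing.

You need no further collections to support that statement, so go ahead with the data you have.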